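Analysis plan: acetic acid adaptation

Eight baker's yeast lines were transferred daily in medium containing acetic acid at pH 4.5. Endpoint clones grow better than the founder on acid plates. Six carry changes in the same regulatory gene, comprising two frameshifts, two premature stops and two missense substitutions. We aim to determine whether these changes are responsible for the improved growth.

We will recreate one exact frameshift, stop and substitution individually at the founder's native locus, with marker-matched controls. Tenfold dilutions of founder, edited strains and evolved clones will be spotted together on the original acid medium and unstressed medium. An allele counts as sufficient if its edited strain matches its evolved clone. A deletion will serve only as a comparator, and its sensitivity will not exclude the gene. Removing a gene can reverse the phenotype of apparently null alleles under selection, even when related stresses and reporters show agreement.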